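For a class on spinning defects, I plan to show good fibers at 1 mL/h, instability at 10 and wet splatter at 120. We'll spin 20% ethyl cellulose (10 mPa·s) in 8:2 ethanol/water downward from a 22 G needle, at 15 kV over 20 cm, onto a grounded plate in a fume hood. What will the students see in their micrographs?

Ethanol vapor building up in the classroom would be most people's concern, but your hood deals with that.

I'd look instead at the assumption that an extreme setting exaggerates the fault seen at a moderate one. A large change can put a different process in control and reverse the trend. Here, fast feeding probably overtakes the drying that fouls the tip, and the polymer may precipitate in flight, so your intended disaster is likely to be the best specimen.

Expect solid, beaded fibers and some clogging at 1 mL/h, and worse instability at 10. At 100–150 mL/h, this solution can form a steady jet from a cone tucked inside the needle. Students should see porous, bead-free microfibers, more uniform than your "good" sample.

Rehearse at 1, 10, 30, 60, 100 and 150 mL/h, checking that the pump keeps up, and vacuum-dry and image each collection. Then relabel the three exhibits as beaded, unstable and recovered, and tell the class that the vanishing cone belongs to the stable state.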